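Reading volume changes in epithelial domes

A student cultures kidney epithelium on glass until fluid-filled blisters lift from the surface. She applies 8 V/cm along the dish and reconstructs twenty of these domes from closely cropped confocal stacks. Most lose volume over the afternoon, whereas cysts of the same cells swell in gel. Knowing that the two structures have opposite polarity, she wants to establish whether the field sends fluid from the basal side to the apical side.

Such curves arise from two simultaneous responses. The field drives fluid across the epithelium, and it makes the sheet crawl, a behavior called electrotaxis. A dome is anchored in that moving sheet, and its rim probably fails under the strain. It can thus shrink despite inward transport. Stalled domes inflate as cysts do, which argues against a basal-to-apical rule. Tracking the cells exposes the problem, but recovering the direction requires stopping them.

Begin with flat monolayers at the working field, and find the concentration of the PI3K inhibitor LY294002 that cancels movement along it. Expect about 25 µM. Doubling this can send the sheet backward. Avoid blebbistatin, which relaxes the wall and can exaggerate swelling. Take off any silicone stencils, which can absorb the inhibitor, then pretreat for an hour and include the same dose in the perfusate.

Prepare four groups: field alone, field with drug, sham alone and sham with drug. Record a one-hour baseline, four hours at about 7.5 V/cm and a three-hour recovery. Collect 1 µm slices at least every ten minutes, widening the view to include neighboring cells, and express volume relative to baseline.

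Next, verify the stall around each dome, since some regions may keep moving. Without seeing the volumes, derive a speed limit from the shams and apply it to every group. Infer transport only from domes below it, comparing stimulated ones with drug-treated shams, and present the others separately.

A plot of volume change against local speed should cross from loss to gain as speed drops. Check also whether a transport blocker such as bumetanide weakens the gain. Continued shrinkage indicates outward transport only when motion and leakage have been ruled out.

This approach rests on one cell line and one drug that might itself change transport. It supports a direction, while rates and the mechanism at the rim remain uncertain.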